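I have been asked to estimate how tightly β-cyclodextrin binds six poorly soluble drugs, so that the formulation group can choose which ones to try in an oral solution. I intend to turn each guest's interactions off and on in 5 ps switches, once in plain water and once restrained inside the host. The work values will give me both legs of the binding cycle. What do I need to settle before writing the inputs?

I need a coupling path. In water, negative-smoothness enveloping distribution sampling (EDS) almost always dissipates less than linear coupling at this speed. Keeping soft cores, I'll use

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

The end-state means μ and standard deviations σ of U_B−U_A give me s = −10kT/(|μ_A−μ_B|+2σ_A+2σ_B) and E = (1−λ)μ_A+λμ_B. I must add E(1) to each A-to-B result.

Whether this helps inside cyclodextrin is unknown, so I'll run 50–100 matched switches each way per method and bootstrap the dissipation, (⟨W_forward⟩+⟨W_backward⟩)/2. My water leg gets EDS now. My host leg gets it only if it dissipates clearly less and its forward and negated backward works overlap.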